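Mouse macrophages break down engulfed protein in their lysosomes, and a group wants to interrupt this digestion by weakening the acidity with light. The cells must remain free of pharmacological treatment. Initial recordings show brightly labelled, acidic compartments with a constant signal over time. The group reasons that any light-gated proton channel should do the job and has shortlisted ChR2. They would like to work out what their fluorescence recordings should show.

Use lysosome-targeted NpHR3.0, a chloride pump, and drive it at 594 nm. The reason for passing over ChR2 follows from what produces the signal.

Fluorescence tracks luminal pH, which reflects two competing flows. Write net acid gain as A = influx through V-ATPase − efflux through leaks. A constant baseline means A = 0.

Opening ChR2 adds a leak, x. It also passes other cations, which may reduce the voltage opposing V-ATPase and increase pumping by y. Now A = y − x, and knowing that x is positive cannot give the sign. With bafilomycin, y vanishes, leaving A = −x and a rising pH. The voltage explanation is unproven, but the behaviour fits, since ChR2 acidifies lysosomes unless their pump is blocked.

The choice must therefore rest on measured net effects. Coexpress lysosomal pHluorin with NpHR3.0, image using dim 488 nm light, and divide background-subtracted fluorescence by its baseline. Expect this ratio to climb over one to three minutes. That expectation comes from HEK293T cells alone, so verify it in macrophages against illuminated opsin-free controls before interpreting digestion.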